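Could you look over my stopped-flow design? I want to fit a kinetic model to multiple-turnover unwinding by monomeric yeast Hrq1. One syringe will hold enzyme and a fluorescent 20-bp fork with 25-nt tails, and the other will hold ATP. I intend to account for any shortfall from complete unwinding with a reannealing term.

That term could absorb a mixing effect, because Hrq1's amplitude on this fork roughly doubles when it is preincubated with ATP instead of DNA.

Collect a second set with enzyme, ATP and MgCl2 held together for 5 min at 37 °C, then shot against fork. After mixing, both arrangements should contain 100 nM Hrq1 from one batch, 2 mM ATP, 10 mM MgCl2 and 2 nM fork, with matched preincubations. Compare amplitudes before fitting reannealing. If the ATP-first traces finish higher, fit those, state the order, and include the DNA-binding step they contain.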